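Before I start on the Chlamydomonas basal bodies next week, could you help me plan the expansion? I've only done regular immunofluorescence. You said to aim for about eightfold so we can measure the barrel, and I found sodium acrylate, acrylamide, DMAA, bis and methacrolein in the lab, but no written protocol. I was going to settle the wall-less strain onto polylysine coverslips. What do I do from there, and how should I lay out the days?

Those reagents fit a modified Magnify gel, which can reach roughly eightfold in water. Anchor separately and briefly, because long methacrolein treatment can leave dense barrels less expanded than the gel. These conditions suit mammalian centrioles, so try a pilot on Chlamydomonas.

- Beforehand, mix 34% sodium acrylate, 10% acrylamide, 0.0001% bis and 1% NaCl (all w/v) with 12% v/v DMAA in PBS. Handle monomers and methacrolein in the hood.
- On day 1, settle cells for 15 minutes, fix in 4% formaldehyde for 15 minutes and wash. Anchor in 0.1% v/v methacrolein for 7 to 10 minutes at 37°C, then promptly wash three times in PBS, five minutes each. Add 0.15% TEMED and finally 0.15% fresh APS to cold monomer. Cast immediately between coverslips with spacers, and leave humidified for one hour at 37°C.
- The same day, measure the gel, then denature for 1.5 hours at 85°C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Wash thoroughly in warm PBS with 1% Triton, then PBS, and expand in water overnight.
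- On day 2, return to PBS and add anti-acetylated tubulin overnight at twice your usual concentration.
- On day 3, wash, add secondary for three hours and wash again.
- On day 4, change the water until swelling stops, remeasure and image cell side down on polylysine glass.

Measure about 20 end-on barrels, expecting roughly 200 to 250 nm after dividing by your measured expansion. If they look narrow or split, compare 3, 7, 10 and 20 minutes of anchoring, then try denaturing longer, aiming to match electron microscopy dimensions. Include a coverslip fixed in cold methanol too, since lighter crosslinking often helps basal bodies expand.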